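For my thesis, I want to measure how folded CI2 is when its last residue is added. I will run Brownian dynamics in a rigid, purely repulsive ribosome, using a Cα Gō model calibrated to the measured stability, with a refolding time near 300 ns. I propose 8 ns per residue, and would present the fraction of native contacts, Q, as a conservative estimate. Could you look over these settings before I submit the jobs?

Speeding up synthesis and calling Q a lower bound is common, but the error goes the other way. Growing this chain too fast in the tunnel adds native contacts, so at 8 ns you could report structure that your schedule created.

Allow 100 ns per residue, or about 6.4 µs for the whole chain. For your model that is slow enough, and another tenfold slowdown makes essentially no difference. Keep your calibrated energies, submit about 50 trajectories at 100 ns, and take your thesis value from their mean Q at full length.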